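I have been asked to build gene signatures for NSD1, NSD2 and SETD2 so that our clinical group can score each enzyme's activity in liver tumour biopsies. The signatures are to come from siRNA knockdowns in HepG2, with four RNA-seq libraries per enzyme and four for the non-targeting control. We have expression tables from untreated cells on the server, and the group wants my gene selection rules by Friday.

I should confirm that our cells express all three enzymes before promising three signatures. NSD1 mRNA is nearly absent from HepG2, at about 1% of TBP or less. Its signature would probably consist of off-target effects and noise, yet it would still give every biopsy a plausible score.

I'll start with our tables and an independent public dataset, dividing each gene's value by the protein-coding total and multiplying by a million. Anything below about 1 is suspect, and TBP gives me a modestly expressed comparison. Then I'll run RT-qPCR and westerns on our stock beside a known expressing line, including a reaction without reverse transcriptase and reading the raw Cts. Published NSD1 phenotypes in HepG2 cannot tell me what our flasks contain.

A correctly sized band that disappears on knockdown would save the arm. If NSD1 is undetectable and the others pass, its four libraries go to independent NSD2 and SETD2 siRNAs, and I'll select genes on which both reagents agree. The NSD1 signature will have to come from a line that makes the enzyme.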